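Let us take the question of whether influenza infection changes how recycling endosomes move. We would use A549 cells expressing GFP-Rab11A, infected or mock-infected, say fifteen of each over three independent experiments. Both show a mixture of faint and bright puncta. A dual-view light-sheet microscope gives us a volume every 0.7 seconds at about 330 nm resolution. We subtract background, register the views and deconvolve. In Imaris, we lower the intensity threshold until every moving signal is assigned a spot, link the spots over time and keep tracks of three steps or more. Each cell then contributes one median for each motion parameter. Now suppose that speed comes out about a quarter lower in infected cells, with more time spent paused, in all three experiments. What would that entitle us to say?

Let's start with what spot tracking was built for: separate, bead-like objects that stay visible and move less between frames than the distance to their neighbours. We can check our endosomes against each property.

Do they stay visible? Faint puncta could drop out, so discarding short tracks might favour bright ones. But we lower the threshold to capture every moving signal, three steps require only about two seconds of visibility, and both groups contain faint and bright puncta. To shift cell medians by a quarter, we would need to lose a substantial share of fast spots selectively in infected cells, in all three experiments. Nothing here suggests that.

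Can we link them correctly? A vesicle running at roughly 1 μm per second travels 0.7 μm between volumes, so we will mislink some fast runs in crowded regions and average over brief pauses. That limits the absolute speeds, but clipping fast movement should mostly penalise the faster mock cells and shrink the difference.

Are they single objects? At 330 nm we cannot distinguish one vesicle from a tight cluster, and influenza can gather Rab11A membranes into larger assemblies. We can still follow a compact cluster's centre, however. If clustering slows the puncta, that is a real effect of infection, and it bears on the mechanism without undoing the observation.

We are entitled to say that infection alters the movement of GFP-Rab11A recycling compartments in A549 cells, making them about a quarter slower and more often paused at this sampling rate and stage of infection. The two findings may overlap, since extra pausing itself lowers average speed. Whether the cause is clustering, viral cargo or altered motor engagement is a separate experiment.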